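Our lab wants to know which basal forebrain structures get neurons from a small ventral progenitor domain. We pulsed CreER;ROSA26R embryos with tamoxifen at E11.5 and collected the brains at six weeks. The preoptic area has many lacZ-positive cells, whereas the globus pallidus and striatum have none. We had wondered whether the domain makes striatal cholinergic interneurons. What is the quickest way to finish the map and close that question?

Most people would stain more sections for longer and then cross off whatever stays white. That cannot reveal descendants that never recombined or do not express the reporter. I would work in this order.

Start with induction, which matters most. ROSA26R labels the bulk of adult forebrain neurons when the driver suits the job. Your pulse marks cells from roughly E12 to E13.5, and cholinergic interneurons are born early, so many may already have left the domain. Verify that Cre is active before their birth, compare pulses at E9.5, E10.5 and E11.5, and excise any neomycin cassette from the driver because it can lower labeling.

Next, breed the driver to ROSA26R and, separately, to Tau-lox-STOP-lox-mGFP-IRES-nLacZ. You need ROSA26R to see the progenitors, as Tau only cross-checks neurons. Broad adult staining does not guarantee coverage of cholinergic cells, and labs do not agree on how complete ROSA26R is. For unknown reasons, it appears to miss some neurons from Fgf8-CreER and Fgf17-CreER progenitors, even shortly before birth. Those observations are qualitative, provide no correction factor and need testing in your own lineage.

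Collect both crosses at E18.5, holding tamoxifen treatment and anatomical levels constant. Cells seen with Tau alone suggest that ROSA26R gave a false negative. Follow further Tau mice to about six weeks for mature identities.

Then co-stain for ChAT and other subtype markers. Double-positive cells over all reporter-positive cells tells you how much of the labeled lineage is cholinergic. Double-positive cells over all ChAT-positive cells tells you how much of that population you labeled. These interneurons are rare, so sparse label could represent a large share. The most completely labeled subtype gives an approximate minimum for recombination efficiency.

Finally, check unexpected cells against animals given no tamoxifen and Cre in situ hybridization. Describe any remaining blanks as having no detected contribution, naming the driver, pulse and reporters.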